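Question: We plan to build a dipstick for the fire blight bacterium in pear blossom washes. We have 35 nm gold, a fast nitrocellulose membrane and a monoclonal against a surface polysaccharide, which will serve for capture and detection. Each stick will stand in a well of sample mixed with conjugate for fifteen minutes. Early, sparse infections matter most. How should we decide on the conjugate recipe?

Best answer: Notice that two steps of your test depend on one finite stock of binding sites. Wherever consumers share a supply, expanding one can starve another. In E. coli engineered to make a sugar-bearing antibiotic, deleting other pathways that use the sugar's precursor can greatly raise output, although why output is so low beforehand remains unexplained.

Your supply is the epitopes on each cell. The conjugate draws on them in the well and all the way up the stick, while the test line gets only a moment. Heavily covered cells could slip past, and an infected orchard would look clean.

Raising either the antibody per particle or the conjugate per stick can therefore fade the line, even with washed conjugate. Treat that as something to check, because experience is mixed. Some same-antibody viral strips peak near optical density (OD) 0.5, whereas Salmonella strips can improve until background stops them at OD 4–6.

Find the least antibody that keeps OD 1 gold from aggregating in salt. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that amount, and try each at OD 0.5, 1, 2, 4, 6 and 8 in a constant volume. Run weakly positive washes and blanks in duplicate, and take the stable condition with the darkest line and clean blanks.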